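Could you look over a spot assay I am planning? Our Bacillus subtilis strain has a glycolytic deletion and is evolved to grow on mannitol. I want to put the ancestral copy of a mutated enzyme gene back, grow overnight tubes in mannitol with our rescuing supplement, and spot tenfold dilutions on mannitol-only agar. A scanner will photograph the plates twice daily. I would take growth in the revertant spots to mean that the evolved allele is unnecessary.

A few mutant cells can fill in a dense spot, so a visible patch need not represent the strain you built. In one glycerol-evolved E. coli Δeno background, serA revertants precultured with the test substrate can grow through new serA mutations, even after washing. Enrichment during preculture is the likely explanation. Your organism and sugar differ, so find out first whether your overnight medium matters.

Pick several verified revertant and parent colonies and divide each between two tubes. One gets your current medium. The other keeps the supplement but replaces mannitol with a substrate feeding the same side of the deletion.

Wash three times without carbon, then spread known cell numbers on whole plates of mannitol-only and permissive agar so that you can count colonies. From revertants that grow on mannitol alone, sequence the complete restored gene, because a new substitution can lie far from your edit.

Use the mannitol-free overnight for your spot series if it abolishes early revertant colonies while the revertants stay viable and the parent grows well. Scan for at least five days, and do not accept scattered colonies as evidence that the allele is unnecessary.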